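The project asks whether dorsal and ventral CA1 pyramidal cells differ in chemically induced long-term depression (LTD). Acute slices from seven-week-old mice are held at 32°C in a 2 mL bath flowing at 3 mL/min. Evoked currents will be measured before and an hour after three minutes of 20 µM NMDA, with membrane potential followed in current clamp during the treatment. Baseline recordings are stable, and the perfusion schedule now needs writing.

The schedule follows from what the cell actually experiences. During a rinse, a mixed bath of volume V and flow Q obeys dC/dt = −QC/V, giving C = C₀ exp(−Qt/V). Removing 95% takes about 3V/Q, or two minutes here, and tissue lags behind. By then depolarization has weakened the magnesium block, so remaining NMDA probably sustains its own effect. Some neurons given only a rinse never repolarize, and excluding them may select resistant cells differently in each region.

Since dilution cannot end the stimulus sharply, an antagonist must. Since LTD requires receptor activation, that antagonist must come just after the agonist.

1. Prepare carbogenated artificial cerebrospinal fluid (ACSF) containing, in mM, 125 NaCl, 25 NaHCO₃, 1.25 NaH₂PO₄, 3 KCl, 25 glucose, 2 CaCl₂, 1.3 MgCl₂ and 1 sodium ascorbate.
2. Prime three lines with ACSF, ACSF plus 20 µM NMDA, and ACSF plus 100 µM APV. Equalize their delays.
3. Take the baseline, then run NMDA for three minutes.
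4. Change directly to APV for five minutes, leaving no gap. This is the essential step.
5. Finish the hour in ACSF. NMDA receptor responses will be masked until APV clears.
6. For both regions, record equally long controls with only the APV step, because currents and spikes drift. To confirm specificity, keep APV present throughout induction in other slices, which should prevent LTD.

Expect a few minutes of firing, then a steady potential near baseline. Currents should end up roughly a third smaller, with only a slight decline in controls. Persistent depolarization should prompt a check for late APV, and missing LTD a check for early APV or carryover.

The washout problem is known only qualitatively, and the individual contributions of APV, magnesium and ascorbate are unmeasured. Count unrecovered cells in every group during pilot work.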